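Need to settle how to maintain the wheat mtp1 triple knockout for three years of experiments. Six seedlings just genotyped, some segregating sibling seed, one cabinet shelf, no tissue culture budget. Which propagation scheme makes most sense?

Self the confirmed triples once on very low zinc and store the seed, which easily lasts three years. In ordinary compost, zinc builds up in their flowers and can sterilise both sexes.

Wash all compost off the roots now and move them into one- to two-litre pots of 1:1 sand and perlite. Feed three times weekly until maturity with complete nutrient solution containing only 0.005 µM ZnSO₄. Grow at about 20 °C with 16-hour days, bagging ears before flowering. Backgrounds may differ, so check that pollen stains black with iodine.

Expect roughly 100 to 200 grains each if fertility is normal. Harvest plants separately, dry the seed well and store it over silica gel at 4 °C, with a backup at −20 °C. Bulk wild-type siblings alongside, and repeat if stocks run low.

As insurance, keep the segregating seed and self a plant with one functional allele, which stays fertile in compost. Triples can fall well below one in four, so screen at least 30 seeds for each.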